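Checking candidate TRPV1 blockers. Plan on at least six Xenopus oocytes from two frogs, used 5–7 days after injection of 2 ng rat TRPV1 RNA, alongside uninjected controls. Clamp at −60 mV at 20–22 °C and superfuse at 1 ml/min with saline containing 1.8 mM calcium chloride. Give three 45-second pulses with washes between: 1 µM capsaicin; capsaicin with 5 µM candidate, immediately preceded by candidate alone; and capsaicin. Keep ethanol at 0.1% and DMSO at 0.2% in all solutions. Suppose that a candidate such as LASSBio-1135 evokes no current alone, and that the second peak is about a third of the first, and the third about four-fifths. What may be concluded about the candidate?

Besides activating TRPV1, capsaicin promotes desensitisation when calcium is present, so later peaks could shrink without any blocker. To explain this result, however, desensitisation would have to remove two-thirds of the response by the second pulse and then largely reverse despite similar washes. Cumulative desensitisation should instead leave the third peak small. Recovery to four-fifths suggests that rundown and lingering drug together cost only about a fifth.

Entering calcium can also open the oocyte's own chloride channels, adding inward current at −60 mV. This may distort the exact percentage, but mimicking the whole effect would require chloride current to dominate the peak and the candidate to block it. That is a less likely explanation than TRPV1 inhibition, and a calcium-free repeat would separate them. Ethanol can potentiate TRPV1, but its concentration is low and, like that of DMSO, constant throughout.

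The candidate can reasonably be called a largely reversible inhibitor of capsaicin-evoked TRPV1 responses, with no detectable agonist activity at 5 µM. Against an expected second peak of roughly 80–100% of the first, inhibition is about 60–67%. These data do not establish an IC50, selectivity, or whether it competes with capsaicin.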